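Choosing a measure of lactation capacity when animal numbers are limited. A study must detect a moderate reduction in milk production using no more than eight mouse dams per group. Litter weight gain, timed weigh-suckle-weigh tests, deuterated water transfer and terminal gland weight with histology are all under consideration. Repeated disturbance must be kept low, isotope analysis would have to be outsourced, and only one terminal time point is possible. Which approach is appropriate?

Use litter weight gain as the primary measure, since it integrates milk output over days with little disturbance. Use first-litter dams, standardize to eight pups by day 2, and weigh every two days at the same hour until day 12, before pups eat solid food. Collect glands then for weight and histology, at a fixed interval after pup removal. Take both thoracic #3 and inguinal #4 and compare groups within each position, since pairs can regress independently and a normal #4 alone cannot exclude premature involution.

Analyze by dam, adjusting for starting litter weight. Eight per group gives 80% power for about 1.5 standard deviations, or a 15% reduction if variation is 10%, so check colony records first. Fostering wild-type or unexposed pups helps isolate maternal effects.

Weigh-suckle-weigh is too noisy and disruptive here, and gland weight is confounded by retained milk. Deuterated water is worth outsourcing only if you need actual milk volume.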